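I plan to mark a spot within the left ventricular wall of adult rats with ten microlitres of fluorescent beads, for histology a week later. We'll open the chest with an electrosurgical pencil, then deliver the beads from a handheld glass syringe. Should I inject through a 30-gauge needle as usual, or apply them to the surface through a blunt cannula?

Piercing a beating heart recalls AV node ablation, where a needle can stick and cause fatal tearing on withdrawal. There, a blunt 0.8 mm surface tip is worth piloting, though labs report differing outcomes. But that sticking depends on current coagulating tissue onto the metal. Your pencil is used only on the chest wall, and the syringe needle is never energized.

Fine, cold needles are routine for this job, and beads left on the surface wouldn't mark the interior. Inject at a shallow angle in the ordinary way, and confirm the deposit's position in your sections.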